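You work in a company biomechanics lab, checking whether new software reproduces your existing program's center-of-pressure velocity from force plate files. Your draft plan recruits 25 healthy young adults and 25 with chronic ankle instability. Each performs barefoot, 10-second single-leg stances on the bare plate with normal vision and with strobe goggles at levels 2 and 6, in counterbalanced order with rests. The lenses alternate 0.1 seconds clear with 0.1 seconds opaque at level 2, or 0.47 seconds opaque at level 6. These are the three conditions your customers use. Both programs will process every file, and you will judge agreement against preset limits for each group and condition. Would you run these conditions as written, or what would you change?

The quantity under test is the difference between two calculations on the same file. Fatigue, practice and variation between participants may change sway considerably, but both programs receive exactly the same change. Counterbalancing and rests are therefore ample, and the comparison does not depend on the goggles separating the groups or producing an orderly increase in difficulty.

Level 2 cycles at 5 Hz and is clear half the time, while level 6 cycles at about 1.75 Hz and is clear about 18% of the time. Frequency and visual availability thus change together, which would complicate a study of mechanism but does not affect software agreement. Any sway at those frequencies could expose differences in filtering, and customers' files would contain it too. Ten seconds covers 50 and roughly 17 cycles respectively, and any edge effects from such short records likewise belong in the test.

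A more serious possibility is that the hardest condition yields too few usable files. However, level 6 still gives a glimpse nearly twice a second, the surface is firm, and the stance is brief. Young adults with ankle instability should generally manage that, with occasional touchdowns unlikely to empty a group. With full body weight on the plate, vertical force also stays far from the low values that make center-of-pressure calculations unstable.

The design supplies 150 participant-condition combinations. With 25 people in each comparison, each limit of agreement has a 95% uncertainty of about 0.7 standard deviations of the between-program differences. Those differences should be tiny if the software reproduces the calculation, so that precision is adequate.

I would run all three conditions as written. They match customer use, span a useful range of sway and give both programs identical inputs. I am confident the design will answer the agreement question.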